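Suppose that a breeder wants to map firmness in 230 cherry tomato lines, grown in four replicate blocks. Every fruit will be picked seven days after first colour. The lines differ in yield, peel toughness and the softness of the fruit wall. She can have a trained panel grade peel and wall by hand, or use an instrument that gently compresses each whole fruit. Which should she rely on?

Unequal ripeness is the familiar objection to either method, but picking at a fixed interval after first colour already standardises the harvest stage.

Less obvious is that the instrument condenses several structures into one value. Where components respond differently, those that stay the same mute the one that changes, and those that move against it subtract from it. Thus muscle cells with fewer surface receptors, but more activation per receptor, can show nearly normal activation overall.

In a tomato, peel, wall and internal gel all bear the load. A locus acting on only one, or oppositely on two, could look too weak to detect, and useful alleles would be passed over.

The closest guide is strawberry, where separate hand scores of skin and flesh can capture much more genetic signal than non-destructive compression. Blending is only the suspected reason, and the advantage needs testing in tomato.

She should begin with the panel, trained together on two nine-point scales. Three fruits per plot is a reasonable start, compressed first and then scored on picking day. After adjusting each trait for date and assessor, she should compare heritability and prediction across about 100 random 80:20 splits. Both hand scores remain primary unless the instrument performs at least as well.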